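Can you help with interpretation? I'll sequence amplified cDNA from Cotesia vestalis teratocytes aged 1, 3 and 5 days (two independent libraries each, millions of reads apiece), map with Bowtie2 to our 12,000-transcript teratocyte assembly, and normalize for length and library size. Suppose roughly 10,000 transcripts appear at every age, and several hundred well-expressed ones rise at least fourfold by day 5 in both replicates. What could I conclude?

Let's first ask whether day 5 could simply have been sequenced more thoroughly. With millions of reads over 12,000 transcripts, we average roughly hundreds of reads per transcript, though very unevenly. Rare messages will drop in and out, so absence at one age is weak evidence. But detecting about 10,000 at every age shows broad coverage, and well-expressed transcripts sit far above the range where sampling could produce a repeated fourfold rise.

Next we ask which errors cancel. Each transcript is compared with itself on the same reference, so length, mappability and sequence-dependent amplification bias largely drop out. Erratic amplification is unlikely to lift the same several hundred abundant transcripts in both independent libraries.

What need not cancel is the RNA pool itself. Teratocytes enlarge greatly with age, and library-size normalization measures shares of that pool. For a shrinking background to explain our rises, transcripts making up roughly three quarters of the early reads would have to all but vanish, lifting nearly everything else together. Several hundred rising among 10,000 looks selective instead, and we can confirm that by seeing that the typical well-expressed transcript changes little.

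We can conclude that teratocytes express a broadly shared set of transcripts from day 1 to day 5, while several hundred increase markedly and reproducibly in relative abundance. That supports age-dependent expression and identifies candidates for later teratocyte functions. It does not give copies per cell, distinguish faster transcription from slower decay, or establish what those genes do.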